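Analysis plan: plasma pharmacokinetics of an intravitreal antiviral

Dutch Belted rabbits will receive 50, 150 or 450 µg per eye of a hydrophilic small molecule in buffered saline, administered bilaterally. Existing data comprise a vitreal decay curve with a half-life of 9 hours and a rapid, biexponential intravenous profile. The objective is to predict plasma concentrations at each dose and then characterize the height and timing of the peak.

Vitreal decay measures departure only. A similarly slow intermediate stage could postpone the plasma peak from roughly 2 hours to 10–24, although other drugs peak well before one vitreal half-life. Because reports conflict, we will test for the delay.

Vitreal (A), transit (B), central (C) and peripheral (P) amounts will follow these equations:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

Initially, A will hold both eyes' doses and the rest will be empty. Concentration is C divided by central volume, V.

Before dosing, we will simulate direct transfer, omitting B, and transit with k2 spanning k1/3 to 3·k1. Sampling will cover both, at 0.5, 1, 2, 4, 8, 12, 16, 21, 27, 40 and 54 hours.

We will fix k1 from vitreal data and k3, k4, k5 and V from intravenous data, using proportional weighting for rates. Once dose proportionality is confirmed, one shared k2 will be fitted to plasma. Model selection will rest on rise, peak and tail, because total AUC is identical under both.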